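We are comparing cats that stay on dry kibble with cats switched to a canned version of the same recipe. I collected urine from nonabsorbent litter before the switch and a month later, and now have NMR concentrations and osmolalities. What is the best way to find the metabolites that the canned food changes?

Canned food is mostly water, so those cats probably finish with more dilute urine. Dividing by osmolality would make any fixed background or substituted constant look raised by the diet.

Begin with their final samples. Confirm that each fitted peak is real, and count readings below the quantification limit per diet and visit. Then chart raw concentration against osmolality on logarithmic axes, within groups as well as pooled. Divide only where the metabolite stays measurable and the slope is roughly one. Leave out unreliable compounds, treat nondetects as censored, and assess flat compounds without division.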